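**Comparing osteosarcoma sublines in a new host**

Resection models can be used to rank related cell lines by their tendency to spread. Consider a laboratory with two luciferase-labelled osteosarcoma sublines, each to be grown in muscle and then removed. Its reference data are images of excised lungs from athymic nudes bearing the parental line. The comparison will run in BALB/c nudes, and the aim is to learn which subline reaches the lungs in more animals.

Most investigators would begin by counting glowing lungs. That count, however, reflects both how often metastases occur and whether they grow large enough to detect. A new host can alter size alone. Ewing sarcoma cells that are readily imaged in athymic nudes can leave BALB/c nude lungs dark while seeding roughly half of them. Findings vary among laboratories and may not extend to osteosarcoma, so a local check is essential.

Plan on histological scoring, and pilot about ten untreated animals, preferably alongside the former strain. Resect at matched volume, treating slower growth as a warning. Image and fix every lung, then examine evenly spaced stained sections for incidence, focus number and lesion size. Confirm doubtful cells with a human tumor marker, and cut deeper into negative lungs to test the sampling.

Imaging sensitivity is the number of lungs positive by both methods divided by the number positive on histology. Rely on imaging only if it performs well in this host. Otherwise, calculate group sizes from histological incidence, since additional animals do not make small deposits brighter.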